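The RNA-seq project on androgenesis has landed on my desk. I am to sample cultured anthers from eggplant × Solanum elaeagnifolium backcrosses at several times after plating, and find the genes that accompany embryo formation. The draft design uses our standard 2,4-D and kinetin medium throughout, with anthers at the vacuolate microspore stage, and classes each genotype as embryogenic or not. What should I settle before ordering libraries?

Those classes could describe the medium as much as the genotype. Some lines of this cross form nothing but callus on ours, yet are embryogenic on Gelrite (7 g/L) with MS plus vitamins (2.2 g/L), sucrose (15 g/L) and zeatin riboside (2 mg/L). I need sibling anthers from each bud on both full recipes, treated alike, with separate embryo and callus counts at one and two months. Once markers and ploidy confirm microspore origin, I will sample embryo development on whichever medium supports it, and label every library by both genotype and medium.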